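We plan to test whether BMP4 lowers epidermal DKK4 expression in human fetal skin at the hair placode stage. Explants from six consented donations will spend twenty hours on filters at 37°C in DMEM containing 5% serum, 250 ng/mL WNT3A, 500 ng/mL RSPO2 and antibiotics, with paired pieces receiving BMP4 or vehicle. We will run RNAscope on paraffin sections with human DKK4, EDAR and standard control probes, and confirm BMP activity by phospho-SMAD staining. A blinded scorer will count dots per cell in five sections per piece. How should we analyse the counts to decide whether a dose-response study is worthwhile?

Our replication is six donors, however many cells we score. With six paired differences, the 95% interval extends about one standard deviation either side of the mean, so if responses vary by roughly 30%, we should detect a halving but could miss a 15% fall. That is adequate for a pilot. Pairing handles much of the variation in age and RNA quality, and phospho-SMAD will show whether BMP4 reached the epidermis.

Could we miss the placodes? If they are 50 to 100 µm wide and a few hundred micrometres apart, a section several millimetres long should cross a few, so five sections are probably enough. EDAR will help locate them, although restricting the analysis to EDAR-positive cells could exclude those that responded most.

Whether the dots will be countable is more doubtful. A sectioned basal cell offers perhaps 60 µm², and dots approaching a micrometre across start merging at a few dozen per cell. Too few dots would be just as awkward, so what sets the level in our vehicle pieces? We cannot assume that human placodes share the familiar mouse pattern, but this experiment does not depend on that. DKK4 is a Wnt target, and every piece receives WNT3A and RSPO2 for twenty hours. We therefore have good reason to expect an induced baseline that BMP4 could lower, and the vehicle sections will show it directly. If a quick look reveals merged dots, we can estimate cluster counts from single-dot size, using the same rule in both arms.

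We will run the experiment as planned and calculate dots per epidermal cell for each piece, regardless of EDAR. Each donor then contributes one log ratio of BMP4 to vehicle, and we report the mean with its 95% t interval. With working controls, a fall of around 30% or more and at least five donors agreeing in direction would justify a dose-response study in Wnt-stimulated skin.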